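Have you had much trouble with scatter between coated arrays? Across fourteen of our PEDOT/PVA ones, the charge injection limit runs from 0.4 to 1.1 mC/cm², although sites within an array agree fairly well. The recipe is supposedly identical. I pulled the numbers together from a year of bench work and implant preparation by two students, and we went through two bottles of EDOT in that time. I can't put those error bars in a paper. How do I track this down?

Scatter between arrays is common with these coatings, and agreement within each points to something that happens to a whole array. My first bet is that you've pooled different histories. Implant arrays may have been sterilised, dried or stored, while bench arrays were measured fresh. Drying followed by ethylene oxide sterilisation can lower the injection limit, so see whether those arrays cluster at the low end.

Next come measurement differences, since pulse width, interpulse bias, soak time and access voltage subtraction all move the limit. Then consider fabrication, particularly platinum cleaning, PVA thickness and crosslinking, and deposition charge. EDOT oxidises after opening, so bottle age may matter more than which bottle it was.

Start by reanalysing the raw transients with one script. Plot one value per array against date, marking processing history, student and bottle. These may overlap, so treat patterns as leads. Then remeasure the surviving arrays in one session after a day in PBS. If the spread collapses, it was testing or hydration. If it persists, compare slow CVs: differing charge storage suggests different amounts of active PEDOT, while similar storage suggests restricted ion transport through the gel and doesn't rule out a sterilisation loss.

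Test the leading suspect on three or four arrays per condition. If it's sterilisation, pulse them fully hydrated before and after, with controls that are only dried and rehydrated, since either step could be responsible. If nothing stands out, make a fresh batch with one operator, fresh EDOT and fixed deposition charge density.

For the paper, show every array, use arrays as your n, and separate groups only by documented differences. Take pre-implant values from sterilised, rehydrated arrays.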